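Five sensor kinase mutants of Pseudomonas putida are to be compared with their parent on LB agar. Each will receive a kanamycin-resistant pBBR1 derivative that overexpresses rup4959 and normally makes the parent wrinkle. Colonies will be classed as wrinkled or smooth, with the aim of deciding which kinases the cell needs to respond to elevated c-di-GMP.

Consider how a smooth colony arises. Let d be the chance that a selected clone has an inactive cyclase plasmid, and s the chance that it stays smooth despite an active one. The expected smooth fraction is then d + (1 − d)s. The biological question concerns s, and the plate measures it only when d is near zero. Simply transforming and picking resistant, PCR-positive clones cannot ensure this, because damaged plasmids can pass both tests.

**The first task is to keep d small.** Electroporation is reported to rearrange this kind of construct, while conjugation left it intact. The observation is qualitative and from one source, so there is no value of d to subtract. Triparental mating avoids the suspected cause.

Culture the recipient at 30°C, and the E. coli donor and pRK600 helper at 37°C, overnight under their respective selections. Pellet 0.75 mL of each together, rinse, and transfer in 50 µL LB to a 0.45 µm filter on unsupplemented LB agar. After overnight mating at 30°C, recover in 10 mL M9 buffer and dilute onto LB with nitrofurantoin (100 µg/mL) and kanamycin (25 µg/mL). The helper's resistance rules out chloramphenicol. Run wild-type and empty-vector matings, and verify that lone parents yield nothing.

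**The second task is to estimate s.** It need not be zero or one, since some backgrounds yield several forms. Three picks would miss a form making up one fifth of colonies about half the time. Therefore, streak at least 50 on selective LB, classify them stereomicroscopically after 48 hours at 30°C, and keep each class with its proportion.

**The third task is to separate the remaining explanations.** Digest plasmid from smooth clones beside the starting DNA. Then withdraw selection, isolate sensitive cells, establish plasmid loss by extraction, and remate, scoring 50 anew. A plasmid defect leaves with the old plasmid, whereas a chromosomal cause stays. Complementation then ties that cause to the kinase.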